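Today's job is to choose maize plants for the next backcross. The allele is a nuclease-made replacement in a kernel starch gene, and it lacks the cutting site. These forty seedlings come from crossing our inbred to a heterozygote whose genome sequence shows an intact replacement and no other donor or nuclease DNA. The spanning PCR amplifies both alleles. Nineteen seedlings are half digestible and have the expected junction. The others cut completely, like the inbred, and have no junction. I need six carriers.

A half-cut amplicon says only that about half the amplified copies lack the site, and a junction band does not say where in the genome it lies. That matters in primary transformants, where a donor carrying the target's promoter can recombine and integrate elsewhere, and where leaf changes may miss the germline. There I would favor fully resistant plants with any junction, as a probable sign of strong, early cutting.

My seedlings, though, inherited a verified allele from a parent with no stray donor or nuclease. Nothing is present to supply a second junction or make new mutant sectors. The ordinary reading holds, and the nineteen are heterozygotes. Their number also fits the one-to-one ratio expected from this cross.

I will check the water controls, take six vigorous plants from the nineteen and cross them to the inbred. There is no reason to hunt for fully resistant seedlings, since each received a cuttable allele from the inbred parent. If one appeared, I would repeat its digest and check its label.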